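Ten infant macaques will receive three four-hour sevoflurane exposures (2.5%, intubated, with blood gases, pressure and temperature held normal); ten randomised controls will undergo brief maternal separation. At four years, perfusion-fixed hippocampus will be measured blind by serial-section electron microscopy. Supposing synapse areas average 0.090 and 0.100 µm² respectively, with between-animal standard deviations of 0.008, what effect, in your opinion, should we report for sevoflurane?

Randomisation and blind measurement support a causal comparison, with the animal as the unit of analysis. Long anaesthetics raise the question of whether hypoxia, carbon dioxide retention or hypotension could have altered the brain independently of the drug. That would require substantial or sustained disturbances in the exposed infants. These animals are intubated, with blood gases, pressure and temperature held normal, so that explanation does not apply.

The difference in mean synapse area is 0.010 µm², or 10% of the control value and 1.25 between-animal standard deviations. With ten animals per group, its standard error is 0.008 × √(2/10), about 0.0036 µm². This gives t of about 2.8 on 18 degrees of freedom, so the evidence for a reduction is reasonably good, although its size is imprecise.

I would report that repeated infant sevoflurane exposure reduced mean hippocampal synapse area at four years by about 10%, or 0.010 µm² (95% confidence interval approximately 0.0025 to 0.0175 µm²; two-sided p about 0.012).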